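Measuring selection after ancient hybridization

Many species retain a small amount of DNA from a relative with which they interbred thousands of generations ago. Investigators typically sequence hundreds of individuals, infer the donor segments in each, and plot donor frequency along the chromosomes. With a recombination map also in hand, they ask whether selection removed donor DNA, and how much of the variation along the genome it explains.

A quick correlation in small windows can get even the direction of selection wrong. Purging leaves more donor ancestry where recombination is high, but detection favors the longer tracts found where it is low. Depending on the caller and posterior threshold, detection can win, making introgression look beneficial. Larger samples do not remove this bias.

Begin instead with several callers and thresholds. Place all maps on a regular grid and decompose each chromosome with the maximal overlap Haar wavelet transform. For two signals with coefficients x and y at one scale, calculate ρ = mean(xy)/√[mean(x²) × mean(y²)]. Combine chromosomes by length and jackknife them for uncertainty.

Compare the ancestry maps with one another first. Expect little concordance at tens to hundreds of kilobases and good concordance only past several megabases, although these figures rest on limited evidence and need checking in each system. Then compare ancestry with recombination. At scales where callers concur and the correlation is stable, ρ² is a rough lower bound on the share of ancestry variance due to selection. Check gene density as a confounder.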